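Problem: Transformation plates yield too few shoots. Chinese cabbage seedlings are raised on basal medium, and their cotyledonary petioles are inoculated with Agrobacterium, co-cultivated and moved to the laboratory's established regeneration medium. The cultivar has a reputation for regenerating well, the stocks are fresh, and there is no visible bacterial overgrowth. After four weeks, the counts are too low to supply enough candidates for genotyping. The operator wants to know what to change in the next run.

Remedy: Sow fresh seed on germination medium containing 50 µM tenoxicam, and leave the drug out of every later medium. Infection itself can halve regeneration. Treating the seedlings may lift the remaining yield by about a third, whereas dosing at co-cultivation or shoot induction appears ineffective. Next, hold cytokinin steady and try the current NAA level and several higher ones on inoculated petioles, since recipes developed without bacteria can supply too little auxin. Support for this timing is limited, so confirm the gain in your cultivar against seedlings given solvent alone.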